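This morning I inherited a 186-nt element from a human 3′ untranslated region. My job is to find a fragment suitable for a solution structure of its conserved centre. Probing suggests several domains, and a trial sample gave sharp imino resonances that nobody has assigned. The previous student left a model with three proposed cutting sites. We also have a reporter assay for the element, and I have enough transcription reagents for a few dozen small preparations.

It is tempting to try those three sites in order and stop when the spectrum deteriorates. But the model could contain a false stem or lack a real one, and a bad fragment would only tell me about those particular ends. A loose strand that spoils one construct may be absent from the next. I'll budget for going past failures.

First I need a proper full-length 1D reference. I'll use 20 mM MES at pH 6.0 with 50 mM NaCl, at 298 K, for every sample. The mild acidity should help me see noncanonical pairs.

Taking 10, 20, 30 and 40 nt off each side gives 166, 146, 126 and 106 nt. I'll carry on until I reach the conserved centre, recording any extra residues needed for transcription.

My score sheet needs columns for peaks gained and peaks lost. One clear gain puts a construct in doubt. Flank losses are acceptable, but if any smaller construct has a peak at its reference position, I'll provisionally call it core and require it.

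Next I'll pair the same primers unevenly, moving in 10-nt steps and deliberately going below the failed lengths. Reappearing reference peaks will tell me where to concentrate.

If one construct has surplus peaks and the next one down has lost core peaks, I'll make all nine intermediates, working up from the shorter with the other end fixed. I mustn't economise by skipping alternate lengths, because a single terminal residue could hold a remote hairpin together. Afterwards I'll see whether the fixed end can come in too.

I'll keep the shortest construct with the whole core set and no additions, compare its imino NOESY with the full-length one, and run the reporter assay. Only then will models that fit the observed noncanonical pairs guide my assignments.

There is little evidence on how common such sharp boundaries are, particularly with magnesium, so my scan will have to tell me. Even a spectral match won't prove that the tertiary structure is identical.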